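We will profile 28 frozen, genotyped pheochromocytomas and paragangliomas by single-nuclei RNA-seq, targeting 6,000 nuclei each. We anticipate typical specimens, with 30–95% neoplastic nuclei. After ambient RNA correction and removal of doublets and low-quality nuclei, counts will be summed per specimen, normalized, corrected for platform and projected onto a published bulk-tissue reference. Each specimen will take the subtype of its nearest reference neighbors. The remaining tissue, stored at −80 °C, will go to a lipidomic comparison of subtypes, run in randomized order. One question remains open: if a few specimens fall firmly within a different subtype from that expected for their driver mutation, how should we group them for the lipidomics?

A firm mismatch could reflect real biology, since a driver mutation predicts expression subtype imperfectly. Grouping by expression would then be reasonable, provided the assignment describes the tumor cells.

Sampling noise is an unlikely cause, because even 30% of 6,000 nuclei gives about 1,800 neoplastic nuclei before filtering. Ambient RNA and doublets are already addressed, and platform correction should reduce the shared differences between nuclear and whole-tissue RNA. None of these steps, however, removes healthy non-neoplastic nuclei. Summing all counts allows up to 70% of the nuclei in a profile to be vascular, stromal, immune or adrenocortical.

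The bulk reference also contains mixtures, which makes the comparison look appropriate, but its nearest neighbors may then share a specimen's composition more than its tumor program. A kinase-driven tumor rich in vessels could land among the highly vascular pseudohypoxic tumors, while one containing cortex could join a cortical admixture group, if the reference has one. Either placement could be firm, although labs report mixed results on whether including normal nuclei displaces tumors from their subtype. Regrouping that specimen would carry the error into the lipidomics, where cortical cholesteryl esters, for example, could pass as a subtype marker. Randomized run order cannot correct this, and with 28 specimens divided among several subtypes, a few errors matter.

The existing data can separate these explanations. Counts can be summed again from neoplastic nuclei alone, identified by chromaffin or chief-cell markers and inferred copy number. Doing so for all 28 allows each discordant specimen to be compared with concordant tumors on the same footing, without relying solely on a mixed reference.

Misassignment through admixture is too plausible to accept the original labels as they stand, so discordant specimens should be grouped by their neoplastic-only profiles, fixed before the lipid data are seen. Those whose mismatch disappears return to the expected subtype, and those whose mismatch persists take the expression subtype. Because the lipids still come from whole tissue, non-neoplastic fraction should enter that comparison as a covariate.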